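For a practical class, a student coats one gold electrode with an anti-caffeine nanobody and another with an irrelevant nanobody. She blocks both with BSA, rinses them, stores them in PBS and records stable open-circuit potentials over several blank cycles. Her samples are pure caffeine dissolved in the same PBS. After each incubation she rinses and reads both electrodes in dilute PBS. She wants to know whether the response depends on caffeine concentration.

**1. Most people would begin by subtracting the control shift from the sensing shift. Is that appropriate here?**

Yes. She should calculate each electrode's change from its own baseline and take the difference. This removes drift and handling effects that the electrodes share.

**2. When would stable blanks be insufficient, and does that apply to her?**

They are insufficient when samples contain protein. A nanobody control can change potential after contact with proteins that rinse away, despite BSA blocking, and subtraction then distorts the signal. Overnight treatment of all electrodes with 10 nM lysozyme in 1× PBS at 4 °C can suppress that effect. Her samples, however, contain only a small molecule and buffer salts, and the BSA exposure came before her baselines. Her blanks therefore represent her sample matrix, and she has no reason to add lysozyme.

**3. How should she finish the analysis?**

She should keep her preparation as it is, plot the individual shifts and their difference against concentration, and compare replicate responses with the scatter of her blanks. A reproducible trend beyond that scatter, arising at the sensing electrode, supports a concentration-dependent response.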